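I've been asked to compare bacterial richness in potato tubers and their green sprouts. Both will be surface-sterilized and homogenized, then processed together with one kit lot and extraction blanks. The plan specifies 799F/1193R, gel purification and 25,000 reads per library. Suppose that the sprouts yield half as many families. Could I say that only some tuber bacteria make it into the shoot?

Kit contamination is the obvious objection, but the shared lot and blanks give me a way to recognize it. I'm less comfortable about counting rare things against two different backgrounds. If each background absorbs a different portion of the counting effort, equal totals conceal unequal searches, and the less thoroughly searched sample looks poorer.

Both of my extracts will be mostly potato, and the tissues may differ in how much plastid and mitochondrial rRNA gene product gets through. If tuber libraries were 80% bacterial and sprout libraries 2%, I'd be comparing 20,000 reads with 500. That alone could create my apparent barrier to colonization. It is only a suspicion for potato, since labs report mixed outcomes with these V5–V7 primers and size selection: host reads can all but vanish in poplar and olive, or exceed 90% in tomato galls.

So I'll sequence a pilot of each tissue and see where the reads belong. If both are largely bacterial, the chemistry stays. If either is swamped, I'll get our cultivar's rRNA sequences for the organelles involved and design exact-match blockers with 3′ C3 spacers for the first PCR. I may need both chloroplast and mitochondrial blockers, as galls can, or just the mitochondrial one, as in wheat leaves. I'll try a five- to tenfold excess over primer and check about three extracts with and without them for gain and missing taxa. Then I'll use one protocol for both tissues, and compare richness at an equal bacterial depth where the rarefaction curves have levelled off.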